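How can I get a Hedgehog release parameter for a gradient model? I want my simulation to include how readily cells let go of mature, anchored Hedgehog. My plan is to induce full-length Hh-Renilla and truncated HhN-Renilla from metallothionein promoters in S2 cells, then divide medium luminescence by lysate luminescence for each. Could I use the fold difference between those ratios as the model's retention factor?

You are overexpressing the full-length fusion in S2 cells, where ordinary medium provides too little cholesterol for its self-cleavage. Adding cholesterol concentrate increases its cleavage and secretion without increasing HhN secretion. Your proposed factor would therefore partly describe your culture medium, so fix that first.

1. Add Gibco 250× cholesterol concentrate to complete Schneider's medium at 4 µL per mL. Give both lines this same dose.

2. One workable schedule is five days of growth in that medium, followed by 36 hours in fresh medium with 1× cholesterol and 100 µM copper sulfate. The essential part is having cholesterol present throughout expression.

3. Because your parameter concerns release itself, run side cultures with carrier alone and with no additive. Extra cleavage probably explains the extra secretion, but if carrier also raises release, you cannot credit cleavage with the whole gain and should treat the parameter as specific to that medium.

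4. Calculate R = medium activity/lysate activity, scaling each reading to the whole sample.

5. Blot the lysates, since precursor can persist despite supplementation. The processed fusion runs near 56 kDa, below the precursor. Calculate f = processed/(processed + precursor).

6. Calculate R/f. Precursor contributes light to the lysate but is undetectable in the medium, so it lowers R in a way that mimics retention. Provided both forms are equally luminescent, R/f expresses release relative to mature cellular protein. If there is essentially no precursor, plain R will do.

HhN cannot stand for free secretion, because it accumulates in the endoplasmic reticulum and Golgi of these cells. Drop the fold difference, and fit your release parameter so that the model's ratio of released to cellular mature Hh at 36 hours matches R/f from the supplemented cultures.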